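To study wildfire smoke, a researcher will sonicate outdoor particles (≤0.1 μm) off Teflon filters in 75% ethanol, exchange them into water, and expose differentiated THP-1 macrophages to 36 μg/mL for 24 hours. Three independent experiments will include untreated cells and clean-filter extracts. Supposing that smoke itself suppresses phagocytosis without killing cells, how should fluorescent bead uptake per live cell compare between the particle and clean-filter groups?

Clean-filter extracts account for filter residues and leftover ethanol, while expressing uptake per live cell accounts for differences in cell number. The remaining question is whether something accompanying the particles could conceal their suppressive effect.

Outdoor particles can carry endotoxin, which ethanol does not reliably inactivate and a clean filter would not reproduce. However, airborne endotoxin is concentrated in coarser dust and biological debris, whereas the ultrafine fraction of smoke is mostly combustion condensate. At a rough loading of 1–10 endotoxin units per milligram, the exposure would contain about 0.04–0.4 units per millilitre, equivalent to some 4–40 pg/mL. That might nudge sensitive cytokine readouts, but substantial changes in phagocytosis generally require nanogram-per-millilitre concentrations. Endotoxin would also have to stimulate uptake enough to cancel the suppression, and prolonged exposure does not consistently act in that direction. Masking is therefore unlikely.

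Retained smoke could also absorb bead fluorescence or add background. Fluorescent beads are very bright relative to particle autofluorescence, and absorption by the fraction of this dose retained in cells should be modest. It might slightly alter the measured size of the decrease, but should not reverse it.

Bead uptake per live cell should be lower in the particle group than in the clean-filter group, with similar viability in both and clean-filter uptake close to that of untreated cells. The size of the reduction cannot be derived from the information given.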